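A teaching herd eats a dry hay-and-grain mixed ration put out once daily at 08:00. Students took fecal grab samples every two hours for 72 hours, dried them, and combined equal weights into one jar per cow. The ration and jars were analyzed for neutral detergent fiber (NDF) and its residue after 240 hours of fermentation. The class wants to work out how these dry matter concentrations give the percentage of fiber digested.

The residue passes through undigested, so intake × diet residue = fecal output × fecal residue. Output per unit of intake is therefore diet residue / fecal residue. Multiplying by fecal NDF / diet NDF gives the fraction of fiber excreted:

Digestibility (%) = 100 × [1 − (diet residue / fecal residue) × (fecal NDF / diet NDF)]

This balance requires feces representing the whole day. Lone grabs tend to read low 0–4 hours after morning feeding and high near hour 12. These jars cover the entire cycle evenly, so the class can apply the equation directly.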